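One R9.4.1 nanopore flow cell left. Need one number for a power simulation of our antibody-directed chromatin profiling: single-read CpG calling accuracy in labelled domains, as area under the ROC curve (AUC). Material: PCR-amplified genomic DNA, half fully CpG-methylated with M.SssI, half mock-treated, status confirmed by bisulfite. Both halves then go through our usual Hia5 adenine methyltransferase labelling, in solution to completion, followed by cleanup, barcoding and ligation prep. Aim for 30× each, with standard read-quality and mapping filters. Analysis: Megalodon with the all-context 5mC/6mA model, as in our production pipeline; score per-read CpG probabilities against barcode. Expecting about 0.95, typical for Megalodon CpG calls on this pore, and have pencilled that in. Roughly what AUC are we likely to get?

Your 0.95 is reasonable for DNA whose only modification is 5mC, so the question is whether this material behaves similarly. PCR erases native marks and bisulfite confirms the CpG states, making the truth labels sound. Occasional barcode errors should cost little, and 30× gives ample calls, although depth cannot improve single-read discrimination.

Hia5 is harder to dismiss. Run to completion on naked DNA, it should methylate most adenines. An R9.4.1 pore senses about five bases at once, so a CpG influences the current while roughly four bases on either side pass through. At 30% adenine, about 94% of CpGs have an adenine in that span. Most calls will therefore rest on signal also shifted by 6mA.

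Labelling both halves equally doesn't cancel this, because sequence-dependent shifts can broaden both score distributions and increase their overlap. Nor does a model that outputs both marks necessarily separate them when they are densely packed together. Basecalling is likely to suffer too, so your filters may discard the most heavily labelled reads and flatter the result.

I would therefore expect an AUC of roughly 0.75, plausibly 0.6 to 0.85. That is a mechanistic estimate, and the size of the drop is much less certain than its direction.

It may also be the wrong number for your simulation. Antibody-directed labelling is limited by nucleosomes and tether reach, so real domains should carry much sparser 6mA. Saturated DNA probably measures the worst case, with production accuracy somewhere between that and 0.95.

Replace your pencilled value with 0.75 as a conservative placeholder. Before using the last flow cell, split each CpG half into separately barcoded no-Hia5, partially labelled and saturated aliquots, for which 10× each is plenty. Then give the simulation the AUC at the 6mA density that matches your real domains.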